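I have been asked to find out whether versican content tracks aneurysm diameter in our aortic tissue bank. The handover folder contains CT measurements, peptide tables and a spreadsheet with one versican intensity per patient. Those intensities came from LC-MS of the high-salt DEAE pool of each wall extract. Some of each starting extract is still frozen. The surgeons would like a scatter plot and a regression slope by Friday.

Every intensity comes from the high-salt pool, and this tissue is heavily proteolysed. That pool selects for glycosaminoglycan chains, so cleaved G1 fragments without them will largely have eluted earlier. If bigger aneurysms cleave more versican, my slope could reflect cleavage as well as content.

I should expect less G1 signal than in the starting material, because a roughly threefold proteoglycan enrichment does not cover the loss. G3 tends to move upward, so the spreadsheet's totals could look reassuring while concealing both shifts.

Before fitting anything, I will deglycosylate and trypsinise a few matched extracts and pools, run equal peptide loads, and plot log2(pool/extract) in 50-residue bins along versican. I will also blot for versikine, which should favour the extract, and large versican, which should favour the pool. No established correction factor can replace these measurements.

Then I will run the remaining extracts and regress their G1 signal against diameter, calling it total extractable G1. Pool G3 gets its own regression, labelled as chain-bearing forms, since it includes both intact molecules and C-terminal pieces. Friday may have to move.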